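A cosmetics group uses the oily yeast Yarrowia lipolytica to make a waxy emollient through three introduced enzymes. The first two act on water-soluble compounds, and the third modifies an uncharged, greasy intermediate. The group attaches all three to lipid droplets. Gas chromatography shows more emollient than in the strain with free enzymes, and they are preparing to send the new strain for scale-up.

Calling this strain the best design would be premature, because one with fewer anchors might make much more.

**1. How could an improved strain still be underperforming?**
Anchored proteins appear to compete for droplet surface. One fusion may supply the whole benefit while the other two crowd it off. Comparison with free enzymes cannot expose that loss, and large droplets do not rule it out.

**2. What should the group build before scaling up?**
They should anchor only the third enzyme, whose substrate is most hydrophobic, in separate inward-facing and cytosol-facing versions. Another strain should anchor only the first enzyme, facing the cytosol so that its soluble substrate remains accessible. Microscopy and protease protection will check placement. Only individually helpful fusions should then be paired.

**3. Must the final strain carry just one anchor?**
No. Findings vary among laboratories, and combinations sometimes match or slightly exceed a single fusion. The group should check in Yarrowia by growing each combination alongside the best single fusion and the parent, then scale up the highest producer.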